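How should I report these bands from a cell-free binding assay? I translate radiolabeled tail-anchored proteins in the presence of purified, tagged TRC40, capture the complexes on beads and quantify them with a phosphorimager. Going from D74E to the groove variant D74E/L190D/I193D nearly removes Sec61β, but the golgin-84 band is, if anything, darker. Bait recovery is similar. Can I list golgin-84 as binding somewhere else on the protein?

A groove carrying two aspartates can still bind some transmembrane segments. It loses ordinary clients, yet tends to keep golgins with a central transmembrane histidine, and golgin-84 is one of those. Your darker band therefore does not establish a second site.

Purify the opposite-charge variant, D74E/L190K/I193K, and run all three baits together with a no-bait control, omitting detergent and crosslinker. Divide each client band by recovered bait, then normalize to D74E. Loss with aspartates indicates ordinary groove binding. Retention with aspartates and loss with lysines suggests charge-sensitive binding in the groove. Consider another mode only if both variants retain the protein.

For further substrates, predict retention by looking for a central histidine in the anchor. Whether they can bypass TRC40 in cells is a poor guide, since Sec61β can and still needs the groove for trapping.

The electrostatic explanation is unproven and rests on a few related golgins in cells. You can test it in your system by translating golgin-84 with that histidine replaced.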